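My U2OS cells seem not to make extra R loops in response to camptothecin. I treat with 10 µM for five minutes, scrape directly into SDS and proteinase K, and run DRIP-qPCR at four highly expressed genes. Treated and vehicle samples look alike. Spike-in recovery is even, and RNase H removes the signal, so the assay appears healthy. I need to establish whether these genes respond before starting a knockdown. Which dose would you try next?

Keep the dose and repeat with a washout, because your harvest could produce that flat result. Scraping into SDS destroys trapped Top1 before it can close its cuts. The remaining nicks appear to release neighboring hybrids while you purify the DNA, mainly in treated samples. That loss precedes both the spike-in and the RNase H digest, so both can look perfect.

1. Pulse two sets of treated and vehicle plates, and harvest one set as before.
2. Rinse the other with PBS and return it to 37°C in prewarmed, drug-free medium for 15 minutes. This lets Top1 rejoin the strands and is the step that matters most.
3. Remove the medium and scrape into room-temperature SDS/proteinase K.
4. For each set, divide locus percent input by spike-in percent input, then divide treated by vehicle.

An increase seen only after washout suggests you were losing hybrids. The nick explanation is inferred, and hybrids can change while you wait, so confirm with R-ChIP, which pulls down catalytically inactive RNase H1, in cells crosslinked as the pulse ends.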